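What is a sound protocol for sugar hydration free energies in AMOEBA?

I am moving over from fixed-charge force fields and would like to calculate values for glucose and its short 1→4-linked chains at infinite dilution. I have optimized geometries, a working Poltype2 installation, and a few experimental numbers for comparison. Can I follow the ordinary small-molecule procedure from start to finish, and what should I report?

Make one change: retain 100% of the gas-phase oxygen quadrupoles. The ordinary procedure cuts those on hydroxyls to 60–70%, which suits small alcohols. Because quadrupoles help represent lone pairs, the cut weakens bonding to water. At 70%, expect to lose around 1 kcal/mol per hydroxyl, so the error grows with chain length.

1. Generate the multipoles and compare the final file with the unscaled set. Undo any reduction by dividing each affected component by its scaling factor. Do not scale the hydrogens.
2. Calculate ΔG(hydration) = ΔG(electrostatic, vacuum) − ΔG(electrostatic, water) − ΔG(van der Waals, water), with each term describing switching that interaction off.
3. Report the spread of three replicates, since bootstrapping understates it. For glucose, combine α and β in a 36:64 ratio.
4. Check that glucose makes about 11 hydrogen bonds to water, using a 3.5 Å donor–acceptor cutoff and angles above 145°. Its low volatility makes the experimental free energy an uncertain guide.

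This advice rests on grid-based distributed multipole analysis, so recheck it with other schemes. Validate α1→4 torsions against NMR separately, and be cautious above roughly 0.5 mol/kg, because full quadrupoles aggravate slow diffusion in concentrated solutions.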